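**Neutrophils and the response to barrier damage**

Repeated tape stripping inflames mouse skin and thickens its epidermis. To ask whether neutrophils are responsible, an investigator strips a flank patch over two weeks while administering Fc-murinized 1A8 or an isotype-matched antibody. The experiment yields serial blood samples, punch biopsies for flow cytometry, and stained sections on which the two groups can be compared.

A depletion must be checked for cells gained as well as cells lost. Murinized 1A8 can abolish neutrophils yet expand monocytes, whose activity could obscure or imitate a neutrophil effect. How commonly this happens is uncertain, so count both populations per microliter and per biopsy, against stripped controls. Where monocytes have expanded, withhold judgment on the histology and repeat using a different regimen. Rat 1A8 is a candidate, although it depletes less thoroughly. Fresh counts must show that it reduces skin neutrophils substantially without shifting monocytes in blood or skin.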